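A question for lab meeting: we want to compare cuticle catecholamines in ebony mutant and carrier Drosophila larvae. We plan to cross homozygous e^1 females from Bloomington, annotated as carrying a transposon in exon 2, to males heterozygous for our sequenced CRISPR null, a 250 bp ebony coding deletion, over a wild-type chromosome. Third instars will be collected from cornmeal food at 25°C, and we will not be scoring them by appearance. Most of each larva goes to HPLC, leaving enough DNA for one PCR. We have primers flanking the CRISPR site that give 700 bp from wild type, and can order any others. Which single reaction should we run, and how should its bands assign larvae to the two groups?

Every larva receives e^1 from its mother, so that allele cannot distinguish the groups. The father supplies either the CRISPR deletion, making a mutant, or the wild-type chromosome, making a carrier. The reaction only needs to tell me which paternal chromosome arrived.

The existing primers should give 450 bp from the deletion and 700 bp from wild type. What they give from e^1 is less certain, since I am relying on an annotation. If the transposon lies outside the amplicon, e^1 should give 700 bp. If it lies inside, or disrupts a primer site, it will probably give nothing. Carriers show 700 bp either way, while mutants show 450 bp with or without 700 bp. Even a misplaced annotation therefore leaves the assignment intact, unless e^1 happens to yield a product near 450 bp, which seems unlikely. Transposon primers would only detect something all the larvae share.

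Could the reaction conditions hide the informative band? With a very short extension or degraded DNA, the longer product suffers first, so a mutant would still show 450 bp and a carrier would give a blank. A very long extension might recover a large insertion product, but that would not resemble either diagnostic band. Too many cycles could produce heteroduplexes in mutants, yet these run slowly and would leave the 450 bp band visible.

Template amount is similarly forgiving. Allele dropout becomes a concern with only a handful of genomes, and even a scrap of third instar should contain far more. Too much crude extract would inhibit the whole reaction. A primer specific to the deletion junction would be worse here, because a failed reaction would look like a carrier.

I would run the existing flanking pair and call any larva with a 450 bp band a mutant, whether or not 700 bp accompanies it. A larva with only 700 bp is a carrier, and blanks remain unassigned. Beforehand, I would test the primers on spare adults of both parental genotypes, confirming that only the males give 450 bp, and I would include a water control. I am very confident in this assignment, and expect roughly equal groups.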